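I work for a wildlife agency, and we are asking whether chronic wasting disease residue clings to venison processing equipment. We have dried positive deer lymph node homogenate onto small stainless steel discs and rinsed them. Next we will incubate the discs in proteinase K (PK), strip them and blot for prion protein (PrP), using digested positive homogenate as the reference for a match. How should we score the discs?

Score them against discs coated with negative deer tissue and processed identically. Matching to digested homogenate could miss contamination, because that reference runs 6–8 kDa below undigested PrP, while resistant PrP digested on steel may stay at its starting height and merely weaken.

Include enzyme-treated and untreated samples of each disc type and each homogenate. Try 25 µg/mL PK at 37°C for 30 minutes with agitation. Add reducing sample buffer to the digest itself, heat at 95°C for 10 minutes and blot equal disc equivalents with a core antibody, maintaining prion precautions.

A valid run has clear PrP on both untreated disc types, none in digested negative discs or negative homogenate, and a lowered core in digested positive homogenate. Titrate PK if the negative discs fail to clear. If they are barely visible even untreated, their clearance tells you little. In a valid run, any PrP left on positive discs counts as resistant, regardless of shift.

The unshifted pattern is known only from mouse-adapted material on beads, so check which pattern your discs give.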